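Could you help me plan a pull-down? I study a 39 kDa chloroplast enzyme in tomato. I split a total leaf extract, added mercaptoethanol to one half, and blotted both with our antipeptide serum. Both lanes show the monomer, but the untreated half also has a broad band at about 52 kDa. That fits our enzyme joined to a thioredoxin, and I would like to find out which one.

Hold the pull-down, and suspect the Rubisco large subunit first. It runs at 50–55 kDa and can give more nonspecific signal without reductant, so your clean reduced lane does not establish specificity. Stain the membrane for total protein and overlay the signal. If it matches Rubisco in position and shape, provisionally call it background. Then blot unreduced knockout extract, where persistence means the band is off-target. Lacking a knockout, try preimmune serum, an unrelated antibody and secondary alone, all on unreduced lanes. Evidence for this effect is limited, so let these controls decide.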